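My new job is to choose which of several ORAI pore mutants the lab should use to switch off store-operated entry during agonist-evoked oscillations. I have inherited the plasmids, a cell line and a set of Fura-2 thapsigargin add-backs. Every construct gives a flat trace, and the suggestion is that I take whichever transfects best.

Those traces cannot rank the constructs for me. They put every mutant below Fura-2's detection limit, where there may still be enough influx to reload stores between spikes. In HEK293 cells, ORAI1-E106Q suppresses oscillations less than E106A does despite equally flat add-backs, while in HSG salivary cells E106Q largely stops them. The hidden influx is an inference, and I cannot assume how our line will behave.

What I need most is to see what no entry looks like during agonist stimulation. I will pick a dose at which most controls oscillate in 2 mM Ca2+, then run controls, each mutant at matched expression, and Gd3+-blocked cells in the same session. Any mutant cells that keep going will get 5 µM Gd3+. If that stops them, their block was probably partial.

I will tally oscillators, plateaus and nonresponders per coverslip and measure frequency, because partial inhibition can turn plateau cells into oscillators. I will recommend the construct closest to the zero-entry reference and state any gap that remains.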